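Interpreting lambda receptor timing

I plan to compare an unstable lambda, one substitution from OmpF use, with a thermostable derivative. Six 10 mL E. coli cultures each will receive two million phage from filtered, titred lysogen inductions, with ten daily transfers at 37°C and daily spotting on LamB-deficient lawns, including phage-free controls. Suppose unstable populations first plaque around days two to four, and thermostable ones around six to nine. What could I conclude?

The comparison depends on whether preparation and handling treat the two phages differently. Induction heat, if used, and contact with filters and tube walls could preferentially remove unstable particles. Titring after filtration absorbs these losses, leaving only subsequent decay in storage. Even a twofold shortfall would be recovered in less than one lytic cycle and could hardly shift detection by days. Filtration also removes lysogenic cells that would otherwise keep releasing phage. Decay in medium at 37°C is part of the phenotype being compared, and would tend to handicap the unstable phage.

The lysate could also supply ready-made mutants. At a rough frequency of one in a million to one in ten million for a suitable substitution, two million phage might include zero to two, and flasks sharing a stock could share their origin. However, amplification to billions of phage should generate that substitution repeatedly in both backgrounds during the first day or so. Only a substantial jackpot would give much of a head start, and first plaques scattered over days two to four do not suggest one. Spotting the starting stocks would check this.

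Finally, the lawn reports growth without LamB, which does not itself identify the replacement receptor. OmpF is by far the likeliest for this genotype, and failure of purified plaques to grow on a host lacking both proteins would confirm it. The phage-free controls cover contamination from media and handling.

The supported conclusion is that the unstable background evolves detectable LamB-independent growth roughly four to five days sooner under these conditions. This is consistent with stabilization reducing evolvability, although timing alone cannot separate an effect of stability from other effects of the stabilizing substitutions. Sequencing J from the first plaques would show whether the thermostable phage needed additional changes or took longer to establish the same one.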